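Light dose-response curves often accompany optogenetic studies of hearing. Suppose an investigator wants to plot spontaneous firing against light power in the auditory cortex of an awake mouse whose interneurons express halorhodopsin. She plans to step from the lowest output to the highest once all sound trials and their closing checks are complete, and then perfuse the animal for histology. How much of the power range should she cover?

A curve cut short at dim settings could miss the plateau and understate the largest effect. Restraint matters when calibration precedes the main recording, because strong halorhodopsin silencing of these interneurons can extinguish sound responses and leave prolonged bursting. That observation is one laboratory's and unquantified, with differing results elsewhere, so early calibrations should be checked against a pre-light baseline.

Here the series comes last in a terminal session, leaving no later trials to compromise. She should cover the full range, note the order of the steps, and plot firing against power as planned.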